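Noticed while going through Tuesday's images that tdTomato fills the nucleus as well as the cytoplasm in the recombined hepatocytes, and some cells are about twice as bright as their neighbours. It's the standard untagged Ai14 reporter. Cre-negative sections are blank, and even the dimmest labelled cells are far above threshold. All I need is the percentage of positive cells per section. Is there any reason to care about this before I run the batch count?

No, both are normal, so go ahead with the count. Untagged tdTomato enters the nucleus freely enough to label the whole cell. Twofold brightness differences are expected in hepatocytes, which vary in ploidy and in how many reporter copies have recombined, and they won't affect a positive or negative call.

- Use one threshold across sections imaged with the same settings.
- Count binucleate hepatocytes once if you have cell outlines. Otherwise, segment on DAPI, score nuclear tdTomato and report the percentage of positive nuclei.
- If you want the percentage of hepatocytes, exclude other cells from the denominator by nuclear size and roundness, or by HNF4α staining.

Glance at the masks on two or three sections first to check that touching positive cells aren't being merged.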